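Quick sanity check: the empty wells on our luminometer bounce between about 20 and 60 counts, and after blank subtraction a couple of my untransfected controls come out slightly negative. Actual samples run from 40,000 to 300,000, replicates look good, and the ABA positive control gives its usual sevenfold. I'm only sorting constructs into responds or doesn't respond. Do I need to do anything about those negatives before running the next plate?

No, go ahead and run the next plate. Untransfected cells give essentially no light, so subtracting a fluctuating blank will sometimes leave a small negative number. Your 40-count spread is only 0.1% of your weakest sample, too little to change any call, and the sevenfold ABA response shows that the assay is working.

Keep subtracting the mean blank, leave the negatives as they are in your records, and score each construct against its own mock control.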